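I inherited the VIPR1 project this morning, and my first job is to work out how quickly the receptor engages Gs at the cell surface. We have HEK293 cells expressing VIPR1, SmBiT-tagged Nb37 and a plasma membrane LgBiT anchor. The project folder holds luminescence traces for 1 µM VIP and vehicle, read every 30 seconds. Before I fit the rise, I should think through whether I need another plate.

I do need one. VIPR1 also activates Gq/11, and Nb37 reports that too, despite its reputation as a Gs sensor. That brief, early contribution would distort the very rise I want to fit, and subtracting vehicle won't remove it.

I'll give half the cells the Gq/11 inhibitor YM-254890 at 1 µM and half matched DMSO for 30 minutes at 37°C, leaving both in during the read. After dividing each well by its baseline, I'll subtract vehicle within each half. The response that survives the inhibitor is my Gs curve.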